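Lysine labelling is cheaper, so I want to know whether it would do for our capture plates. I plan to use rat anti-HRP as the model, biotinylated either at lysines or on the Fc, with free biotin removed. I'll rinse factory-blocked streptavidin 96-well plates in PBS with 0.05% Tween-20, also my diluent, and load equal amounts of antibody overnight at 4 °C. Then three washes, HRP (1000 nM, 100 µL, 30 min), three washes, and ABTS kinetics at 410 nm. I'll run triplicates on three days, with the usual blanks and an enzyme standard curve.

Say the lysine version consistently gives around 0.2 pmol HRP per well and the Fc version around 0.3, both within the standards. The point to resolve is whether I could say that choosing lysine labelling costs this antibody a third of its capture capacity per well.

The HRP concentration stands out: 100 µL at 1000 nM supplies 100 pmol, over 300 times what either surface captures. Depletion is negligible, and a typical monoclonal with nanomolar affinity should be close to saturation within 30 minutes. That suits a capacity measurement. So much enzyme could add some nonspecific signal, but the plates are blocked, Tween is present, and the blanks allow that background to be subtracted.

The lysine version might capture less because of poorer orientation, modified binding sites or less antibody attaching. Separating those would matter for a claim about mechanism. Here, each is a consequence of the labelling choice and belongs in the cost being measured.

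So yes, a consistent 0.2 versus 0.3 pmol supports saying that this lysine labelling protocol gives this antibody about a third less capture capacity per well than Fc labelling under these conditions. Report the ratio with its spread across the three days. If about 0.2 pmol per well covers the working range needed, the cheaper method will do.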